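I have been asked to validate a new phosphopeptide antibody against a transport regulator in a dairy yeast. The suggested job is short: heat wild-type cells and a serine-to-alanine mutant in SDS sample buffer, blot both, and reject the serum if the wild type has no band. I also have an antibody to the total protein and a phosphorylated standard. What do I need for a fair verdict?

That rejection rule could cost me a good serum. It would fail the antibody to Cdc34 phosphoserine 97, which detects its site in glass-bead lysates of S. cerevisiae but finds nothing in hot SDS extracts, fluoride and EDTA notwithstanding. If my dairy yeast site shares that behavior, I would be blaming the antibody for the preparation.

I need two extracts from each culture, then. One gets the proposed treatment. For the other I'll freeze a cold pellet immediately and break it with glass beads in Triton lysis buffer with phosphatase and protease inhibitors. If heat is what does the damage, boiling before loading could undo my effort, so that sample goes into Laemmli buffer and straight onto the gel.

I'll load about 50 µg per lane and use both antibodies. A convincing phospho band must disappear in the mutant while total protein remains. Should both preparations be blank, I'll run the standard alone and also spike it in before lysis, to separate failed recognition from loss during handling. The serum stays until those checks are done.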